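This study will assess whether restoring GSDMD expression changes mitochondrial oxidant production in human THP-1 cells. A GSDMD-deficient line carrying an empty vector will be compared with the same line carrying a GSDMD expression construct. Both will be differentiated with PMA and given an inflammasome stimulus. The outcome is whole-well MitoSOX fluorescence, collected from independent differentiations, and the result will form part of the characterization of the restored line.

Whole-well fluorescence depends on how many cells remain as well as how bright each one is. Restoring GSDMD also restores lysis, which could make a successful rescue appear ineffective.

Both lines, stimulated and unstimulated, will therefore be assayed with and without 5 mM glycine, present from one hour before stimulation until reading ends. Glycine blocks rupture while preserving the pore activity being restored.

The acceptance criterion is comparable lactate dehydrogenase release between lines under glycine, sampled before staining and calculated as 100 × (sample − unstimulated)/(fully lysed − unstimulated). This check is essential because the supporting evidence is sparse and comes from mouse cells. Failed runs will be repeated with shorter or weaker stimulation.

Blank-corrected fluorescence will be divided by the corresponding unstimulated value for each line and glycine condition. The primary test will be the line-by-glycine interaction in a two-way ANOVA. Higher signal emerging in protected, restored cells will support a GSDMD contribution, whether direct or indirect. Controls will cover cell counts, baseline effects of glycine, MitoTEMPO sensitivity and nuclear staining.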